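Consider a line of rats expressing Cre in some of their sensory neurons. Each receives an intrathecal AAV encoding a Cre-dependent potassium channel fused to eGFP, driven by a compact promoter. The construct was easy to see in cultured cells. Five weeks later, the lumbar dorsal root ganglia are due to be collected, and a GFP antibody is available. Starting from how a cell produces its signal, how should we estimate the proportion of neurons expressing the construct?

Count by amplified in situ hybridisation for eGFP mRNA. Antibody brightness is background plus a term proportional to tag abundance. Channel fusions may accumulate poorly, so that term can vanish into background variation, hiding expressing neurons. Transcript detection removes this dependence on protein.

A negative-control probe measures background alone, giving the cutoff T = mean + 2 SD. Hence the expressing fraction is neurons above T divided by neurons scored. Cre-independent expression also exceeds T, so measure it in identically injected Cre-negative rats.

The antibody shortfall is unquantified; check it on neighbouring sections.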